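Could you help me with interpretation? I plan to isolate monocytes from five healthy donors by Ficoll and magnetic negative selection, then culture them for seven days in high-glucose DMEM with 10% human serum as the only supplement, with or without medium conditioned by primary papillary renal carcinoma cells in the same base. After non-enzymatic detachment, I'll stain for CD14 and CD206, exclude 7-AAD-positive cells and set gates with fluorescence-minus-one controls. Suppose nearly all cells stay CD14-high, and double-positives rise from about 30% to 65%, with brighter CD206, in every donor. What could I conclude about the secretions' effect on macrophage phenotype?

Let's trace the cells that end up in the double-positive gate. We start with negatively selected monocytes, and seven days in human serum turns them into macrophages, some of which express CD206 anyway. That accounts comfortably for our 30% baseline.

Could they become dendritic cells instead, which also carry CD206? To explain the rise, those would have to make up roughly a third of the treated culture. Monocyte-derived dendritic cells normally need GM-CSF plus IL-4 or a similar signal, and they lose most of their CD14. We add neither cytokine, and although tumour cells may supply some GM-CSF, nearly all our cells remain CD14-high. That makes dendritic cells an implausible explanation.

Next we detach the cells and exclude the dead ones, so we could leave a subset behind. Getting from 30% to 65% by selection alone would mean losing about three quarters of the CD206-negative cells, specifically in the treated wells, while keeping every positive. That should be obvious in cell recovery, and it would not readily explain brighter staining among the positives. Non-enzymatic detachment preserves the epitopes, and fluorescence-minus-one gates set for each condition account for changes in autofluorescence.

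We can therefore conclude that medium conditioned by these carcinoma cells consistently shifts monocyte-derived macrophages towards a CD206-high, M2-like phenotype, roughly doubling the positive fraction across all five donors. That supports an effect of soluble tumour-derived factors, which could include metabolites as well as proteins. Naming the factor or claiming immunosuppressive function would take further experiments, but the phenotypic reading stands.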